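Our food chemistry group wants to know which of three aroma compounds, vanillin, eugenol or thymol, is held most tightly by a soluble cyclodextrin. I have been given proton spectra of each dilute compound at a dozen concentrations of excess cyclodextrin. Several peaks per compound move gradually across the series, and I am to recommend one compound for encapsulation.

My recommendation could change with the peak I pick, so I will first fit each nonexchanging proton to Δδ = Δδmax·L/(Kd + L), where L is cyclodextrin concentration. Odd constants often trace to slight or nearly linear movements, which makes averaging a poor remedy. Unless large, saturating shifts disagree and need separate reporting, I will rank on one Kd fitted across each compound's protons and display their individual spread. Such pooling has support in cyclodextrin–drug complexes. The winner must stay ahead as each proton is omitted, and I will confirm it independently before we scale up.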